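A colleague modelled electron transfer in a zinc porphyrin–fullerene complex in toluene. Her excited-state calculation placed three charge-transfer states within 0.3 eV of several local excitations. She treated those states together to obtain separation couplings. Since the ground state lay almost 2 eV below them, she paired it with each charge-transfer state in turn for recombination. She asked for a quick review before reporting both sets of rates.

The recombination couplings need recomputing, because the large gap gives no protection. Two-state fragment charge difference multiplies an off-diagonal charge element by that gap, including any contamination from neighbouring states. Recombination couplings can come out 30 to 100 times too large, even for fairly pure states, and rates scale as their square. Separation couplings typically shift no more than threefold either way, so she took the shortcut where it costs most.

She should build the donor-minus-acceptor charge matrix over the ground state and all low-lying excited states, including bright ones. After diagonalizing it, she should sort the eigenvectors into neutral (eigenvalues near 0) and charge-transfer (near ±2) blocks. She can then transform the Hamiltonian into this basis, rediagonalize within each block, and read the couplings between blocks.

Results from different laboratories are mixed, so she should test the effect here instead of dividing by a fixed factor. That means adding higher states until the recombination couplings settle, and comparing the resulting rates with measured kinetics.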